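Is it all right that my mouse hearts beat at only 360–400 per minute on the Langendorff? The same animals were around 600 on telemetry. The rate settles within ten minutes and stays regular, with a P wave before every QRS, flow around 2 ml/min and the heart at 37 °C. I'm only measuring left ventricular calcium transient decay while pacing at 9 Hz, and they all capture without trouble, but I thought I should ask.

Yes, 360 to 400 per minute is normal for an isolated mouse heart. It has lost the sympathetic drive and circulating catecholamines that keep a conscious mouse near 600, and your stable sinus rhythm, flow and temperature all point to a healthy preparation.

Pacing at 9 Hz sets the rate for your calcium decay measurement, and the slower sinus rate helps because it won't compete with the stimulus. Just pace for a consistent period, around 30 seconds, before each recording so that calcium loading settles, and carry on as you are.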